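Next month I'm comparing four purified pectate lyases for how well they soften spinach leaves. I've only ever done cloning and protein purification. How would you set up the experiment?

I'd infiltrate leaf discs with each enzyme at its own best pH and measure the force needed to puncture them. Pectate lyases usually prefer alkali, but some prefer acid, so one shared buffer can make a good enzyme look weak. Run a small pilot to find a dose and time that give partial softening, because you can't rank enzymes once everything is mush.

1. Measure activity at 232 nm on 0.2% polygalacturonic acid with 0.1 mM CaCl2, from pH 3.8 to 10 in overlapping 50 mM acetate, MES, Tris and glycine buffers. Exchange each enzyme into its best buffer, or the nearest it tolerates, and recheck concentration and activity. Similar profiles can share one buffer. Avoid phosphate and EDTA because they remove the calcium these enzymes need.
2. Cut 15 mm discs from one batch of similar leaves, avoiding large veins. Rinse them well, since cut spinach leaks oxalate, which also ties up calcium. Give every treatment a disc from each leaf, so leaf differences cancel out.
3. Put each disc in 1 mL of the enzyme's buffer with 1 mM CaCl2 and enzyme in a 24-well plate. Pilot 1, 10 and 100 µg/mL for 2, 6 and 24 hours at 25 °C. Include each buffer alone, boiled enzyme and a commercial pectate lyase. If a buffer itself damages discs, weaken it or moderate its pH.
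4. Apply vacuum for two minutes and release it slowly, repeating until the discs are evenly dark and translucent. Uneven entry through the waxy surface is a major source of scatter.
5. After incubation, blot each disc, hold it between two plates with aligned holes, and record peak force on a texture analyser with a 2 mm flat probe at 1 mm per second.
6. For the real comparison, use one time, three doses and eight discs per treatment, on three separate days. Express force as a percentage of the same leaf's matching buffer control, and treat days as your replicates. Report each rank with its pH.

How much pH changes softening is hard to predict, so also test all four in one buffer, at your application's pH if that's fixed.

Equal protein doses tell you which enzyme is most potent, while equal activity units tell you which copes best with real cell walls. I'd start with equal protein.

Without a texture analyser, vortex the discs for a fixed time and score disintegration from 0 to 4 on coded photographs. If even the commercial enzyme does little, check infiltration, then raise calcium to 2 to 5 mM.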